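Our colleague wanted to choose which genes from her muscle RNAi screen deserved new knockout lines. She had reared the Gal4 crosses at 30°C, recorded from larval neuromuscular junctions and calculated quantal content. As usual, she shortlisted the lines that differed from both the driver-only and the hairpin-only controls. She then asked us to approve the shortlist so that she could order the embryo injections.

Only one of her two controls carries a muscle driver, and at 30°C that matters. The driver can shrink quanta and raise quantal content by about half, so a knockdown that removes this compensation may match the hairpin-only control and be discarded. She should measure her driver's offset from wild type, then rebuild the shortlist against co-reared driver larvae carrying a neutral hairpin. Because heat can also make compensation fail, she should order knockouts only after retesting candidates at 25°C with knockdown verified.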